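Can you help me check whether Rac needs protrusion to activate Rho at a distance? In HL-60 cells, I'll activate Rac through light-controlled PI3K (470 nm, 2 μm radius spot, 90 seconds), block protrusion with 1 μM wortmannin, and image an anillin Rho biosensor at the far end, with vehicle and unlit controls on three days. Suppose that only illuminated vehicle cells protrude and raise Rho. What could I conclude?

Blocking protrusion with wortmannin makes sense in chemoattractant-stimulated cells when the aim is simply to weaken the front. Testing whether Rac needs protrusion requires something more, namely that Rac still becomes active while protrusion is blocked.

That condition fails here because the light activates Rac through PI3K, which is wortmannin's target. Wortmannin inhibits class I PI3K covalently at low nanomolar concentrations, so 1 µM should essentially abolish light-driven PIP3 production. Recruitment may look normal, but Rac will receive little or no stimulus. Rho would therefore stay flat whether the distant signal depends on protrusion or is purely biochemical, and neither vehicle nor unlit controls separate these cases. Inhibition of myosin light chain kinase is also possible at this dose, but is secondary to losing the input.

The result would show only that light-induced protrusion and distant Rho activation are wortmannin-sensitive, as expected for PI3K-driven responses. It would not show that Rac needs protrusion. The block should act downstream of Rac, using CK-666 against Arp2/3 or latrunculin, with a Rac biosensor confirming that local activation persists. Loss of the distant Rho rise under those conditions, in cells still able to activate Rho through another stimulus, would support a requirement for actin-driven protrusion.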